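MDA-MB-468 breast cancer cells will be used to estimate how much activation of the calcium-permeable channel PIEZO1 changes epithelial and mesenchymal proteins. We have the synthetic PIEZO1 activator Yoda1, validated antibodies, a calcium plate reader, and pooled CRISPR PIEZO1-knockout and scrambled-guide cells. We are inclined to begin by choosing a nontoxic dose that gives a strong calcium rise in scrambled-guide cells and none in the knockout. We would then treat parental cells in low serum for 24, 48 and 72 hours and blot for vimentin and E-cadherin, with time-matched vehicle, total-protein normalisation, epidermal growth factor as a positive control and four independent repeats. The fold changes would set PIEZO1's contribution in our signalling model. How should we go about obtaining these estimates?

A calcium rise that disappears in the knockout would show that Yoda1's calcium response requires PIEZO1. That readout covers minutes, however, and the model needs protein changes over one to three days. A hydrophobic small molecule at micromolar concentrations could affect kinases or stress pathways over that period without raising calcium or killing cells. The chosen dose could therefore pass both checks and still alter vimentin or E-cadherin independently of the channel. Labs' results differ here: slow Yoda1 responses often vanish when PIEZO1 is lost, though some are only partly reversed. Comparing treated parental cells with vehicle measures both routes together. If vimentin doubled, and would also have doubled without PIEZO1, the model would credit the channel with an effect it never caused.

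Low serum and increasing confluence can also shift these markers, but time-matched vehicle accounts for that background drift. Total-protein normalisation avoids relying on cytoskeletal loading controls that might change with cell state. Neither issue worries me much.

Could a flat result simply mean unresponsive cells? MDA-MB-468 cells induce vimentin in response to epidermal growth factor, so the positive control addresses that, and four repeats should reveal sizeable changes.

The available knockout offers a way to separate the two drug effects, although a pool may retain some functional cells. The absence of a calcium response suggests few remain, and those would tend to shrink the estimated contribution. Pooling also avoids the quirks of a single clone, while comparing each line with its own vehicle allows for different baselines.

I would choose the dose as proposed, then run the entire protein time course in scrambled-guide and knockout cells side by side, each with vehicle, Yoda1 and epidermal growth factor. I cannot tell whether off-target effects will occur, but I am confident that parental blots alone cannot exclude them. At each time, divide the Yoda1 fold change in scrambled-guide cells by that in the knockout, calculating uncertainty on the log scale across repeats. That ratio is the estimate to put into the model.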